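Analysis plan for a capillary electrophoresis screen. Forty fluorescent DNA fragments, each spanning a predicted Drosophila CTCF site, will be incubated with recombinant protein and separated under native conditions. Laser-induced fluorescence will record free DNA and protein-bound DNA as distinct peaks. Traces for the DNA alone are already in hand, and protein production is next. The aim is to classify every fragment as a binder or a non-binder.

Classification will rest on full-length GST-CTCF, which E. coli can produce in active form. We will confirm that the roughly 120 kDa fusion is intact. The simpler eleven-finger construct can miss authentic sites, and a different detector cannot reveal a complex that never forms. Any absent peak obtained with that construct will therefore be treated as undecided. We will declare a non-binder only when increasing amounts of full-length protein give no complex while binding a known site. A full-length complex alone suffices for a positive, provided GST-only and unrelated-DNA runs are clean.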